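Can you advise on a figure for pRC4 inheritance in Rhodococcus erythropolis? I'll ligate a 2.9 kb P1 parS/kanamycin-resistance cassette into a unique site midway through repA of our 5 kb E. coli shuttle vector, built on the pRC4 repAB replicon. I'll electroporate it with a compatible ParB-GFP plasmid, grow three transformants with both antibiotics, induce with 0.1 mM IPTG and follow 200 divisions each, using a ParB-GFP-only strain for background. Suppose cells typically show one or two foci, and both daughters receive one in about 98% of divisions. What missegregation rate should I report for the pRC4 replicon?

Tagging with parS and ParB-GFP works on plasmids that carry the tag at a neutral position and continue to replicate as before. A unique restriction site is not necessarily neutral. Here it lies midway through repA, one of the two replication genes of the pRC4 replicon. A 2.9 kb insertion will almost certainly destroy RepA function and may also disrupt expression of the downstream repB. The construct will still clone normally in E. coli, using the vector's other origin, but that origin does not function in Rhodococcus. Nothing described supplies RepA in trans.

The expected result is therefore few or no kanamycin-resistant transformants. Any colonies that do carry parS will have been selected for maintaining it another way, such as integration into the chromosome or recombination with the ParB-GFP plasmid. A chromosomal insertion would give one focus before the locus replicates and two afterwards, with almost every daughter inheriting one. That matches the supposed observations closely, with the remaining 2% readily explained by missed foci. The ParB-GFP-only strain can show that foci depend on parS, but cannot show which DNA molecule carries it.

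Even with an intact replicon, a daughter without a visible focus is not necessarily plasmid-free, and kanamycin prevents confirming a loss by subsequent growth. This matters for measuring a rate as small as 2%, although it is secondary to the broken replication gene.

No pRC4 missegregation rate should be reported from this construct, since the apparent 2% per division would most likely describe another replicon. The cassette should be moved into the vector backbone, clear of repAB, its promoter and the origin. Autonomous replication should then be confirmed by recovering intact plasmid from Rhodococcus, and stability compared with that of the untagged vector. Divisions can then be scored without kanamycin, while retaining selection for the reporter.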